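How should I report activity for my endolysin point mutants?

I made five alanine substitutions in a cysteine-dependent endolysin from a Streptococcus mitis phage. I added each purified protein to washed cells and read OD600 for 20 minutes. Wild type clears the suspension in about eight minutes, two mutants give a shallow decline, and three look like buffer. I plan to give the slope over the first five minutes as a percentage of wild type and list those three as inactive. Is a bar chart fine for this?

Best answer: Before you plot anything, repeat the assay and record for at least three hours. Lysis curves are often sigmoidal. A fast enzyme may show no visible lag, while a weakened one can sit flat for over an hour, then lyse rapidly and end up killing about as well as wild type. Twenty minutes cannot tell that mutant from a dead one.

Start the cells near OD 0.6 and use the same concentration of every protein, since dilution lengthens the lag. Read every minute, or faster at first if wild type drops within a few readings, and shake briefly every five minutes. Keep enzyme-free cells in each buffer for the whole run, because they lose turbidity too. Keep going if any curve has not leveled off. Three hours is a starting point based on thin evidence, so let your slowest mutant set the length of later runs.

As your enzyme depends on cysteine, add parallel wells with 10 mM dithiothreitol (DTT). It can affect the lag even of pre-reduced enzyme, so a rescue would not prove oxidation.

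Correct for the control's decay and fit:

OD(t) = A2 + (A1 − A2) / [1 + exp((t − t0)/τ)]

A1 and A2 are the upper and lower plateaus, t0 is the midpoint, and τ sets the width. Then make two charts, each including wild type: one of lag, t0 − 2τ, and one of maximal rate, (A1 − A2)/(4τ).

Where the drop begins at once, mark the lag as unresolved and measure the steepest slope directly. Don't trust fits to unfinished curves. If a trace stays flat, write "no lysis" with the time and dose.

Look at the raw traces as well, since correction can create apparent differences in final OD. Finally, count viable cells at about one and three hours against time-matched controls. The later count reveals delayed killing, and the earlier one shows the defect that the later one would hide.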